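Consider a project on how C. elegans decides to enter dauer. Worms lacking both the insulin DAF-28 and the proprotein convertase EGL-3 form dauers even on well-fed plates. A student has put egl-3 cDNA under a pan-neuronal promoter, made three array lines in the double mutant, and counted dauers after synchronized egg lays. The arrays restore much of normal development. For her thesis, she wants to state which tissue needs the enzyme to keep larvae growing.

Her lines show that neuronal expression is sufficient, which leaves the normal site of action open. A transgenic convertase can sometimes rescue from cells that make no detectable substrate, possibly because it meets precursors after secretion. In insulin-dependent dauer formation, intestine can serve as well as neurons or better. The evidence is thin, however, and labs differ for unknown reasons. Other phenotypes are rescued fully from particular neurons and not from intestine, so she must check her own case.

First, keep the daf-28 background. Convertase single mutants can look normal, probably because agonists and antagonists are lost together. Map the enzyme and its candidate substrates separately, with reporters that retain their genomic context.

Next comes the essential comparison. Express EGL-3 in neurons, in intestine, where it is also native, and in muscle, which normally lacks it and so tests action at a distance. Any of these might rescue, so the negative controls must be non-transgenic siblings.

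For each line, calculate fractional rescue as (M − T)/(M − B), where M, T and B are the dauer frequencies of the double mutant, the transgenic animals and the daf-28 single mutant. Compare expression levels before ranking tissues. Check the promoters by using them to rescue a mutant in a cell-bound component, such as the insulin receptor. Tissue-restricted receptor rescue argues against leaky expression.

If a distant tissue works, delete the proposed substrates and see whether rescue disappears. Blot tagged substrate from rescued worms beside enzyme-null and uncleavable controls. Run reducing and non-reducing gels, because a terminal tag on a reducing gel can miss a failed distal cut. Extracellular cleavage remains an inference, and overexpression or other substrates could contribute.

Finally, remove endogenous egl-3 from each native tissue in the daf-28 background, and repeat the rescue at single copy. The thesis claim should rest on which removal raises dauer formation.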